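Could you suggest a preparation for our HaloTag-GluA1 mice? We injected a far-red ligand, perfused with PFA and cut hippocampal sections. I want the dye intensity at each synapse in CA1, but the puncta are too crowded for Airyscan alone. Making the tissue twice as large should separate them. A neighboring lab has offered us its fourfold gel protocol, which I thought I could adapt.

Adapting it would probably mean keeping its SDS or protease step and restraining the gel with PBS. Softening can release the protein carrying your dye, and it is unnecessary with the following gel, where intact sections only double in pure water.

Give the sections an hour in 0.033 mg/ml acryloyl-X in PBS. Next, shake them for 30 minutes on ice in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. Set them in chambers at 37°C for an hour, trim, and go directly to three 1-hour washes in pure water. Then mount, image by Airyscan and measure each segmented punctum above its local background.

Please don't mix this recipe with your neighbors'. Experience varies between labs, and other formulations can crack unsoftened brain in water. Try a spare section, confirming that landmark spacing doubles, nothing tears or warps, and total background-subtracted signal in a matched region holds steady.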